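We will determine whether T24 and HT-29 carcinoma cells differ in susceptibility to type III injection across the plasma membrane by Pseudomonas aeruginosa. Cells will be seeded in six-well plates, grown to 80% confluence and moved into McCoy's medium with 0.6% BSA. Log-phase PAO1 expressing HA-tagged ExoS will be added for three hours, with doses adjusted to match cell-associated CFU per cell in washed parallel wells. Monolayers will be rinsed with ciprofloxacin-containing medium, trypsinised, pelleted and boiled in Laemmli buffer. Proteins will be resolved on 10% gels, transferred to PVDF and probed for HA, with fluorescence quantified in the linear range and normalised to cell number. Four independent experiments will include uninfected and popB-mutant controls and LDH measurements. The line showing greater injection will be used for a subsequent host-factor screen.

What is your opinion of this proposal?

I start by asking where the HA signal in the final pellet comes from. Matching cell-associated CFU addresses unequal attachment, and trypsin should remove much of the exposed ExoS. LDH covers gross leakage, while linear-range fluorescence guards against detector saturation. Normalising to cell number is reasonable for measuring delivery per cell.

However, ciprofloxacin does not remove bacteria or their protein, and boiling in Laemmli buffer extracts both host and bacterial contents. With roughly ten bacteria per cell, each holding perhaps a thousand ExoS molecules, ten thousand uninjected molecules would accompany every cell, which could rival the delivered pool. The popB mutant helps, but host contact boosts ExoS production through a functional translocon, so the mutant may underestimate this background.

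Timing raises a second concern. Injection begins within minutes of contact, whereas three hours allows several bacterial doublings and ample time for uptake. PAO1 can enter epithelial cells and continue producing and secreting ExoS inside them. That protein would count as injected without having been delivered across the plasma membrane. Equal cell-associated CFU can conceal very different internal fractions, and T24 and HT-29 could well differ in uptake. The popB mutant behaves differently inside cells too, so it cannot correct for this. Over the same period, ExoS can round and detach cells without releasing LDH, so rinsing may discard the most heavily injected ones. Either effect could reverse the ranking and send the screen after the wrong host process.

I would proceed with two changes. First, replace whole-pellet boiling with selective host-cell lysis, spin out the bacteria, and blot the supernatant, verifying separation with a bacterial cytoplasmic marker. Second, choose an earlier harvest from a short pilot, roughly 30 to 120 minutes, at which cells remain attached and gentamicin protection shows little internalisation in either line. I am fairly confident that the current readout risks confusing surface injection with ExoS from associated or internalised bacteria, though I cannot predict whether that would change the winner.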